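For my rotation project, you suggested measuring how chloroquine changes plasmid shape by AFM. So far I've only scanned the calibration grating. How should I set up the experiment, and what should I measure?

Titrate chloroquine into one supercoiled plasmid, with a nicked version as the control. Chloroquine unwinds the helix, so negatively supercoiled molecules should first open into circles and then coil positively. Nicked molecules can swivel, so they should mainly just lengthen.

1. Learn on plain DNA first. Use a plasmid of about 3 kb, such as pUC19, that is at least 90% supercoiled. Prepare the control with a nicking enzyme and column-purify both.
2. Coat freshly cleaved mica with 20 µl of 0.001% poly-L-ornithine for a minute, then rinse and dry. This traps shapes better than magnesium, which lets plasmids rearrange.
3. Deposit 20 µl of 0.5 ng/µl DNA in 10 mM HEPES, pH 7.5, with 50 mM NaCl. After two minutes, rinse briefly with ultrapure water and dry with nitrogen. Scan 2 µm fields at 1024 pixels in gentle tapping mode, adjusting the concentration until molecules rarely touch.
4. Once that works, try 0, 5, 25, 100 and 500 µg/ml chloroquine, incubating for 15 minutes. Make the stock fresh, keep it dark and check the final pH. Image in the same drug-containing buffer if you can, because rinsing removes chloroquine, and include a drug-only blank.
5. Measure crossings per molecule, radius of gyration and contour length for about 100 molecules per condition, scored blind. Gwyddion or TopoStats will handle the image processing. Untreated pUC19 should be about 910 nm long. Repeat the informative concentrations on three separate days.

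Plot crossings against concentration and look for a minimum near the nicked control's value. Counts alone do not give handedness, so the fall and subsequent rise is your evidence for reversal. Chloroquine gels provide a useful cross-check, although the concentrations will not transfer exactly between buffers.

If high doses spoil adsorption, ethidium produces the same transition at much lower concentrations. For your first session, clear images that distinguish supercoiled from nicked DNA are enough.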